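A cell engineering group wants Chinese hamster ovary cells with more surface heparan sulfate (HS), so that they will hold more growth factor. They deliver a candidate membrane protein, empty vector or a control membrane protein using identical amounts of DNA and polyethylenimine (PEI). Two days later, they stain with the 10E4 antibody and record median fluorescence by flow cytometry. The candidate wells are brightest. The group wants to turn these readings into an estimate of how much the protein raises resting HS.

Start with how each reading arises. Let B be the background-subtracted signal of untreated cells. PEI binds HS proteoglycans and promotes their uptake, leaving a fraction f, so empty-vector cells read B × f.

A protein could multiply resting HS by a, and could also change the retained fraction to g. In this simple model, its wells read B × a × g, giving:

R = test / empty vector = a × g/f.

The group wants a. Equal PEI doses do not make g equal f, because the protein may slow the loss. R can therefore exceed 1 when a is exactly 1. A control protein that offers no protection simply reads B × f again.

To isolate a, find a delivery method that leaves no loss to prevent.

1. Deliver all three plasmids with Lipofectamine as the primary comparison, and with PEI in parallel. Leave some cells untreated to measure B.
2. Harvest everything together without trypsin, stain with 10E4 and subtract background from each median.
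3. Divide each empty-vector signal by B to estimate f. The lipid must give a value close to 1. Cationic lipids can also engage proteoglycans, so try electroporation or stable inducible expression if it does not.
4. Confirm similar surface expression of the candidate with both reagents, using a probe that does not bind HS. This makes it reasonable to treat a as shared.
5. Calculate log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections. Since a cancels, this estimates log(g/f), while R with lipid estimates a.

An increase with both reagents that also exceeds B supports higher resting HS. A rise toward B with PEI alone suggests protection and should be reported as PEI-dependent. Attributing it to endocytosis requires a direct uptake assay, since shedding and masking also lower staining. Evidence for protection is limited to one protein in a human cell line, so these measurements must establish whether it occurs in hamster cells.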